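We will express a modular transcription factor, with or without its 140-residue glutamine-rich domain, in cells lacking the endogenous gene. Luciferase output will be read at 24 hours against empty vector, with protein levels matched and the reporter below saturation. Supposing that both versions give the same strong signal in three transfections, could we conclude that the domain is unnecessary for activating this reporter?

Comments: Native protein covering for the mutant would be the usual objection, but these cells have none.

The design judges a region by removing it wholesale. Such cuts can disable an intact neighboring element, even in a well-expressed protein, so that a lost activity is credited to the wrong place. Had you supposed a silent reporter, you would need small deletions across the domain and its flanks, active fragments, and same-length replacements before assigning anything.

That error, however, requires a loss to explain. Your supposed mutant works fully, so what remains of it can do the job. The conclusion would hold under these conditions, and the protocol can stand.

1. Run both constructs and empty vector together.
2. Calculate (mutant − empty vector)/(wild type − empty vector), with replicate variation.
3. If the value is close to one, report the domain as dispensable for this reporter.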